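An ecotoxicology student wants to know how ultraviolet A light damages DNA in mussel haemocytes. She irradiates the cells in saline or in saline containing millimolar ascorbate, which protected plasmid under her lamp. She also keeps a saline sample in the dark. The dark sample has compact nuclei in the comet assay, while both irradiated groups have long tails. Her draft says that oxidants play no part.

**1. What would that quick conclusion get wrong?**

It treats every tail as the work of the lamp. A compound that shields plasmid can injure cellular DNA, masking any benefit. Carboxy-PTIO, for instance, can by itself leave lymphocytes with about 60% comet damage, which cold plasma does not increase, despite seeming safe or protective in some other cells and assays.

**2. Which sample does she need most?**

She needs haemocytes kept in the dark with ascorbate, matched for concentration, embedding, time and temperature, alongside saline and a positive control. Laboratories disagree about whether millimolar ascorbate harms cells, so she must check hers. Until then, the role of oxidants is undetermined.

**3. What should she do with the answer?**

If ascorbate raises the dark score beyond replicate variation, she should reduce the dose or incubation and reconfirm plasmid protection, or replace it. Subtracting a high baseline could make toxicity resemble protection. With a clean baseline, she should run zero and several nonsaturating light doses in three independent experiments. A gentler rise than in saline shows protection, which she should confirm with an unrelated scavenger.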